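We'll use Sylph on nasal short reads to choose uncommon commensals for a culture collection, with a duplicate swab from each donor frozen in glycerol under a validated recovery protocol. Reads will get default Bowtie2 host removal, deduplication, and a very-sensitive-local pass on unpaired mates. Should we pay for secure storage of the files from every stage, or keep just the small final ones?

Survival in the freezer is what most people would ask about, and your validated protocol deals with that.

Keeping only the final files would make a screening decision irreversible when you are searching for rarities. Things represented by few observations are the most easily screened out, and the output alone gives no sign that they were ever there.

Your culture targets are just such things. If the last pass takes their few reads, you will never thaw the right swab. Some vanishing species may instead be illusions created by human reads, and would waste your plates. The balance is unresolved, and investigating it requires the discarded reads.

Pay for the storage. Very-sensitive-local, unpaired filtering can eliminate about two of every three species Sylph finds in already cleaned nasal data, with hardly a change in the overall profile. From the stored inputs, make default end-to-end and sensitive versions against T2T-CHM13, keep complete pairs, and compare each donor's two lists. For any desirable species found only in the default list, map the discarded reads to its genome and to human. Move it down your list if they fit human better, and plate the swab if full-length matches are distributed across the bacterial genome.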